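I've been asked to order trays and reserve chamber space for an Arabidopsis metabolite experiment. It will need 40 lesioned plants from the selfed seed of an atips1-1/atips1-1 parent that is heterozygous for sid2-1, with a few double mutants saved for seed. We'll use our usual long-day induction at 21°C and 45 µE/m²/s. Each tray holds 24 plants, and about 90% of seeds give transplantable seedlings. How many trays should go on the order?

Most people would take sid2-1 as recessive, expect three quarters of the plants to form lesions, and order three trays. That promises 54 lesioned plants but would deliver about 18. In atips1-1, a single copy of sid2-1 prevents visible lesions, so the heterozygous half of the family stays clean along with the double homozygotes. I have to build the order around one quarter lesioned.

First, I'll confirm that the allele and induction are staying as written. Dominance isn't established for other sid2 alleles or stronger induction, so either change would call for inducing and genotyping a small family before ordering.

Second, I need a margin for chance, since 160 plants would give 40 only on average. For about 97.5% confidence, Np − 2√(Np(1−p)) must be at least 40. With p = 0.25, nine trays hold 216 plants, giving 54 − 12.7, or about 41. Eight trays give only 36 by the same calculation.

Third, I'll allow for losses. Dividing 216 by 0.9 gives 240 seeds, and I'll plate a few more.

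Fourth, I need one extra tray's worth of atips1-1 single mutants, matched for age, light and day length. If they stay clean, the induction needs correcting before anyone scores the family.

Fifth, I'll set the booking dates. Seedlings need two weeks on half-strength MS in 12-hour days, then at least a week on soil in 8-hour days, then 16-hour days, with both soil stages at 21°C and 45 µE/m²/s. Lesions typically appear four days after the switch. I'll reserve the long-day space now, since plants induced when older form fewer lesions.

Finally, the plants kept for seed need PCR genotyping, because only one clean plant in three will be a double homozygote.

I'll order ten trays and the genotyping reagents, and book room for 240 plants.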